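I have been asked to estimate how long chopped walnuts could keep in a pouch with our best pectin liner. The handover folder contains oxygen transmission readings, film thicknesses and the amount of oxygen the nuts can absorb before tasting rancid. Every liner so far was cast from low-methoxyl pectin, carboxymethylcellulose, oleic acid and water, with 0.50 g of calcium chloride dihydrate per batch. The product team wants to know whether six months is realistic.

Most people would divide the oxygen allowance by the daily ingress and report that many days. That would describe our present liner, but it might undersell pectin. Chloride pulls the casting mixture to about pH 3.5, where only half of pectin's carboxyl groups are charged. Propionate brings it nearer 4.8 and tends to let less oxygen through, probably because calcium finds more sites to link.

Before forecasting, I will recast with the same moles of calcium, using 0.50 × 1.27 = 0.635 g of anhydrous calcium propionate. I will add it dissolved, stir hard and look for a cooled pH of 4.4–5.0.

Not every lab sees an improvement, so I need replicate liners from both recipes, measured at storage humidity. Multiplying permeance by thickness will show whether the material itself improved.

Then I will calculate daily ingress for the better liner as permeance × pouch area × oxygen pressure difference × 86,400 seconds, and divide the allowance by that. Moisture needs its own estimate, since either liner will pass water vapor readily.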